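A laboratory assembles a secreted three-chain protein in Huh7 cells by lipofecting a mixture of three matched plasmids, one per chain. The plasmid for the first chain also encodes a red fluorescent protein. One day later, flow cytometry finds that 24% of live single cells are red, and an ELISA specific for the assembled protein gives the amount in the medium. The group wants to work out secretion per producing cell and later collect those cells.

The red signal reports on one plasmid, while secretion requires three. Lipofected cells can take up thousands of copies without expressing them, so a Poisson calculation from copy number predicts too much co-expression. Multiplying individual efficiencies predicts too little, because expression is correlated. The overlap has to be measured.

To see its effect, let A be the fraction of cells expressing anything, and c the share of those expressing everything. The complete fraction is F = Ac, and the partial fraction is A(1−c).

Every complete cell is red, as is some share q of partial cells. The red fraction is thus M = A[c + q(1−c)]. Eliminating A gives:

F = M × c / [c + q(1−c)].

A partial cell expresses between one and n−1 of n plasmids. If they behave alike, q lies between 1/n and (n−1)/n.

For three lipofected plasmids, c may be around one half, and adding DNA is unlikely to raise it. With M = 24%, F is then 14-18%. This is only a derived estimate, since that value of c has been little tested across cells and reagents.

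Red alone supplies neither c nor the identity of the complete cells, which leads to the procedure:

1. Mark each plasmid with a different reporter, choosing bright ones so that complete cells do not look partial.
2. Compensate using single-plasmid transfections.
3. Place each threshold using cells transfected with the other two plasmids.
4. Among live singlets, record the any-positive fraction A and the triple-positive fraction F. Divide secreted protein by F times the live cell count.
5. Compare fixed total DNA with full doses of each plasmid for triple-positive yield, geometric mean intensity and toxicity, and size the sort from F.
6. Collect triple-positive cells, reanalyze their purity, and compare their secretion with that of partial and negative cells.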